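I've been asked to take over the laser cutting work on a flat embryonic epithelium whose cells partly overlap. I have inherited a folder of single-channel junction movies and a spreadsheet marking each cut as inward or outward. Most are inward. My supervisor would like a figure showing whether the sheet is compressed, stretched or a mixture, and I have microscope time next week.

Plotting the spreadsheet would give me a mixture, but can I trust the outward rows? With cells this flat, a nucleus could easily be sitting under a neighbour's junction. In amnioserosa, hitting one goes with outward movement that looks like recoil. These movies can't tell me whether that happened, so I'll mark those rows as unexplained, possibly artefacts.

What I need most is a line with nuclei and junctions in different colours. I'll size the damage with a few pilot shots, then take a fresh stack before each cut and keep that distance from every nucleus. The association is only known from one tissue, so I should also aim over some nuclei on purpose. I'll code the stacks taken afterwards so that I score hits without knowing direction.

Then I can run image velocimetry from one second before to five seconds after, and plot each embryo's inward fraction with hit and spared cuts in separate panels. I'll only suggest local tension if spared cuts still move outward. Inward movement could include leakage or wound contraction, so I also want live cross sections to look for bulging.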